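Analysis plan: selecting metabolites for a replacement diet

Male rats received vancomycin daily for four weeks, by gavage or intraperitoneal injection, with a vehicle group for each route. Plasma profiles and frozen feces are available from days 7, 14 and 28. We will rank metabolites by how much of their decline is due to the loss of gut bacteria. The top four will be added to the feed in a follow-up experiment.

Subtracting the injected response from the oral response is customary, but could remove our best candidates. Despite mainly renal clearance, repeated intraperitoneal vancomycin can also lower secondary bile acids and hippuric acid.

We will therefore contrast each arm with its own vehicle and cluster the t-values. If the routes group together and several secondary bile acids fall repeatedly, we will rank on the unsubtracted oral contrast, even if taurine-conjugated primary bile acids rise only after gavage. Fecal drug levels, community composition and kidney injury markers will be checked for both routes before any decline is called microbial.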